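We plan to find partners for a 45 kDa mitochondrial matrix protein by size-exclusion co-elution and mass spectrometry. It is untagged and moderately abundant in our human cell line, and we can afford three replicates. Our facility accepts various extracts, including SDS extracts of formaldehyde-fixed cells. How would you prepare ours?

You'll detect only partnerships that last through preparation, and extraction tends to erase the insecure ones. A myosin motor washed on beads, for instance, keeps its tightest partner but can shed calmodulin, probably through rapid dissociation. For you, SDS would remove every partner not covalently attached, so your protein could falsely appear solitary.

Don't count on fixation to prevent that. Even 6% formaldehyde for 30 minutes leaves the small mitoribosomal subunit and matrix-facing Complex I largely monomeric, probably through insufficient crosslinking. That puts your protein under suspicion, though its own behaviour is unknown. Pilot native and fixed extracts side by side, following known matrix complexes, since tubulin and GAPDH report only on the cytosol. If those complexes hold together only natively, spend your replicates on native extracts.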